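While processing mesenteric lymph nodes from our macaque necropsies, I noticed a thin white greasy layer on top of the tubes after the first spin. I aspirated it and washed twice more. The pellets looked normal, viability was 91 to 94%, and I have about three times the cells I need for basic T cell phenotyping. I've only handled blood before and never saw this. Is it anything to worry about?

No, that's almost certainly just fat. Mesenteric nodes sit in adipose tissue, which releases lipid during dissociation, and it floats when you spin. Aspirating it and washing was the right thing to do, and with normal pellets, 91 to 94% viability and cells to spare, you can go ahead and stain.

Next time, trim off as much surrounding fat as you can before mashing the nodes. If a layer still forms, remove it before the rest of the supernatant, then pass the resuspended pellet through a 70 µm strainer into a fresh tube, since grease clings to the walls.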